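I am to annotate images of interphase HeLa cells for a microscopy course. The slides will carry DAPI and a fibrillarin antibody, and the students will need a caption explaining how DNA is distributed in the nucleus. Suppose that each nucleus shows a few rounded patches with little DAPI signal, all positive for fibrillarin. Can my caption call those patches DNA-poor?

Weak DAPI staining does mislead in the Pdd1p bodies of Tetrahymena new macronuclei, which look dim 14–16 hours into mating despite containing DNA. My patches, though, would be fibrillarin-positive regions of human nuclei, which makes them nucleoli. Nucleoli are independently known to consist mostly of RNA and protein, with comparatively little DNA, so the ordinary reading is correct and needs no additional stain. I will outline the patches using fibrillarin, display the DAPI channel alongside, and caption them as DNA-poor nucleoli.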